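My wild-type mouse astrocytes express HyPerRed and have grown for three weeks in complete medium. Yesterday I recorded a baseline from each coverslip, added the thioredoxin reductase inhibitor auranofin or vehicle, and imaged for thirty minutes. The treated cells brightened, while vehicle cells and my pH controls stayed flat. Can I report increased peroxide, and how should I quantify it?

Yes, you can. Days or weeks of disrupted antioxidant metabolism can extinguish a protein redox sensor and make brightness misleading. Your cells spent their three weeks in normal conditions and met the inhibitor for only thirty minutes, so that concern does not apply.

Subtract background and calculate (F − F0)/F0, using each cell's mean baseline as F0. Average the cells on each coverslip, then compare auranofin with vehicle across independent cultures. With pH steady, the extra brightening supports a relative increase in peroxide.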